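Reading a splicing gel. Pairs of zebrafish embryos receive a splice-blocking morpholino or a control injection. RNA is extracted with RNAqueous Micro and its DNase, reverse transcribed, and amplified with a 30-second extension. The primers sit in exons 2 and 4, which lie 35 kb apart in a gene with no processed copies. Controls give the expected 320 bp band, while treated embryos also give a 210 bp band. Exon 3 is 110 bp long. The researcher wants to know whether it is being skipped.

Each band arises from cDNA plus any genomic DNA that can yield the same product. When primers lie close together in the genome, that second term matters, and low-input extracts warrant careful kit choice and a no-RT repeat assay. Here the genomic product would span 35 kb, which a 30-second extension cannot copy, and no processed copy offers a shorter template. The second term is therefore zero, whatever the DNase left behind. Read the gel normally: 320 − 110 = 210 bp, as exon skipping predicts. Keep the extraction, and sequence the smaller band to confirm the junction.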